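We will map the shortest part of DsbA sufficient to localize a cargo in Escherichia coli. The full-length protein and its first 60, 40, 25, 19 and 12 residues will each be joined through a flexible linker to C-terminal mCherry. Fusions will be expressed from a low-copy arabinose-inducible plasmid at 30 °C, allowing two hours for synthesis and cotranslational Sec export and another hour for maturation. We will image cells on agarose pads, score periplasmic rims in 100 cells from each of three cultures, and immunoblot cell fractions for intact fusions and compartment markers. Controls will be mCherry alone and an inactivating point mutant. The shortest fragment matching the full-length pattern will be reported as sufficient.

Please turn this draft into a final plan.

The truncations bracket the likely boundary well. DsbA's signal peptide is 19 residues long, so the 25, 40 and 60 residue fragments carry all of it, the 19 residue fragment ends at the cleavage site, and the 12 residue fragment loses that site and part of the hydrophobic core. I would expect export down to 19 and diffuse fluorescence at 12. I am least sure of the 19 residue fusion, because the linker supplies the residues just after the cut, but the 25 residue fusion covers that possibility.

I wondered whether the shortest fusions might finish translation before they could be targeted. However, the ribosomal tunnel hides only 30 to 40 residues and mCherry adds about 236, leaving the signal exposed on a translating ribosome for ten seconds or more in every construct. Maturation also seems a small risk, since mCherry folds in the periplasm and most molecules will have had one to three hours to become fluorescent.

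A rim alone could mislead, because the periplasm is about 20 nm wide against an optical resolution near 250 nm. An uncleaved fusion stuck in the inner membrane would therefore look exported. The fraction blots with compartment markers already address this, and they should also reveal mCherry clipped from the longer fusions. Three hundred cells per construct cannot reliably rank small differences across three cultures, but they are ample for separating mostly rimmed from mostly diffuse populations, with mCherry alone and the mutant for comparison.

I would adopt the draft as the final plan without additions. The shortest fragment that matches full-length DsbA in both images and fractions can be reported as the shortest tested that is sufficient to localize this cargo.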